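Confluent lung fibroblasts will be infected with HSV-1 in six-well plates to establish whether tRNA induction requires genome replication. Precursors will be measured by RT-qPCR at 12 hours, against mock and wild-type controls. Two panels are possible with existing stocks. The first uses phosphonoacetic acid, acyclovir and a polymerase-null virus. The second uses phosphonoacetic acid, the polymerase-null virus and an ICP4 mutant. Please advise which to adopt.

The first panel confirms a result by interrupting the same process three times. Errors arising from that interruption will recur in each arm and pass for corroboration. In phage sequencing, two indicators of a genome's end can likewise coincide short of the true end. Nobody knows why the terminal sequence is missed, but both come from one library and move together.

Here, every polymerase block also sharply reduces viral RNA. Possibly for that reason, all three prevent tRNA induction, falsely implying that replication is essential. The ICP4 mutant also fails to replicate, but makes abundant immediate-early RNA and does induce tRNA. Adopt the second panel, as follows.

1. Measure genome amplification by qPCR in each infection.
2. Add spike-ins to equal amounts of total RNA before ribosomal depletion, confirm that rRNA is steady, and sequence every condition.
3. Calculate viral reads divided by spike-in reads, multiplied by one million. Avoid library-size normalization, because host shutoff differs among mutants.
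4. Confirm the ICP4 result by northern blot. If precursors rise without genome amplification, conclude that replication is dispensable, whatever the polymerase blocks show.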